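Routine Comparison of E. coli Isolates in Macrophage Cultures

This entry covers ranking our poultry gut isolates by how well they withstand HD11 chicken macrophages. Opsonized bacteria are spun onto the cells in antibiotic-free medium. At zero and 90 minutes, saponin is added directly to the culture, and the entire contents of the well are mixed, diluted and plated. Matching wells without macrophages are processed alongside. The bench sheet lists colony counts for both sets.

Survival counts can mislead when gentamicin kills bacteria that leave cells alive. Such assays need a brief drug-free period, checked for bacterial growth, with medium and lysate plated separately. Here there is no antibiotic and nothing is discarded, so a bacterium that exits still forms a colony. Use the standard calculation.

1. Convert colonies to colony-forming units per well, allowing for dilution and plated volume, so that all samples share one scale.
2. Divide each 90-minute count by its time-zero count, because inocula vary between isolates.
3. Divide the ratio with macrophages by the ratio without them. This allows for differences in how isolates grow in the medium.
4. Repeat on at least three days and average the log ratios, since macrophage activity varies between preparations.
5. Rank the isolates from highest to lowest and show the uncertainty. Label the result as net survival with macrophages, because it reflects both uptake and killing.

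A separate release measurement is unnecessary for this ranking.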